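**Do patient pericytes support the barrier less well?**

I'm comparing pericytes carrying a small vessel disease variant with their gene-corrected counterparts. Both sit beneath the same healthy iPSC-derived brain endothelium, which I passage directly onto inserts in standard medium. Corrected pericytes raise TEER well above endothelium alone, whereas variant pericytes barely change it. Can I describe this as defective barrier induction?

**Best answer**

Not yet, because your genotypes might differ in how well they help endothelium recover from passaging. Unless the seeding medium contains ROCK inhibitor, baseline TEER can fall by around half, even with cells that were never frozen. Pericytes can reverse that drop without tightening a healthy sheet at all.

Repeat with 10 µM Y-27632 during the first 24 hours, alongside untreated inserts from the same suspension. Replace the medium on both sides before introducing pericytes, so the drug doesn't act on them. Give each plating group corrected, variant or no pericytes in the lower well, at about 1:5 pericytes to endothelial cells, all in endothelial medium. Track blank-subtracted resistance times area every day for a week, on paired filters from at least three differentiations.

If corrected pericytes surpass a strong, lasting, inhibitor-treated baseline and variant ones don't, your interpretation gains support. If all treated groups converge, describe impaired rescue instead. Little is established for patient pericytes here, so you need both plating conditions to tell.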